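Seeing the protein dynamin overlap a caveola, a tiny membrane pit, a hurried microscopist would assign it to that pit. Yet it can be sitting on an adjoining clathrin-coated structure, too close to resolve. Whenever a method merges adjacent compartments, one gets credited with the other's contents.

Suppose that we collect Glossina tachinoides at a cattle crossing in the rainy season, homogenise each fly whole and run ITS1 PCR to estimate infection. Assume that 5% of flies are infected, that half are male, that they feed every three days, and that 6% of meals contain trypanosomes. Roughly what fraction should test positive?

Homogenising merges compartments too, so expect an overcount.

- The caveola corresponds to the fly's own tissues.
- The adjoining clathrin corresponds to blood in its gut.
- The misassigned protein corresponds to swallowed parasite DNA.

Residue positivity is roughly the infected share of meals, times the detection window, divided by the feeding interval. The abdominal window is reportedly up to eight days, giving 6% × 8/3, or 16%. Apparent infection could thus approach 20%, four times the truth.

The reported window for heads is 24 hours, giving only 2% from residue, although both windows are preliminary. Set the abdomen aside and purify DNA from the crushed head and proboscis. Test this single extract for Sodalis, T. vivax, T. congolense and T. brucei, which turns up there far more than its life cycle implies.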